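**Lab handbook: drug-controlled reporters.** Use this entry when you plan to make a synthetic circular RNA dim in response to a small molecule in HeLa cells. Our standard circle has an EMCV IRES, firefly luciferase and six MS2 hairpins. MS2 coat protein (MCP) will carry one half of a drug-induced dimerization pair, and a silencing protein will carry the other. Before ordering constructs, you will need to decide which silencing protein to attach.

1. **Begin with CNOT7 and DCP1A.** Screening out tail- and cap-removal factors seems logical for a circle, but it costs you two strong repressors. Fused directly to MCP, each lowers synthetic-circle luciferase by upwards of 90% in human cell culture.
2. **Compare direct fusions, including YTHDF2-MCP and Flag-MCP.** This separates the choice of protein from the performance of the dimerizer. Use Flag as the inert partner, because disabling CNOT7's catalytic site leaves it able to repress.
3. **Test the circle with and without hairpins.** This shows whether silencing needs recruitment. Deliver effector mRNA, target and hairpin-free Renilla circle at 6:1:1, with 100 ng per well in a 96-well plate.
4. **Score at 48 hours.** Divide firefly/Renilla by its Flag-MCP mean to obtain the fraction remaining. A loss of raw signal without hairpins calls for a lower dose and a toxicity check.
5. **Move the best hairpin-dependent repressor into the split design.** Recruitment through a drug may give a different strength, so compare drug with vehicle and keep the construct with the widest response.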